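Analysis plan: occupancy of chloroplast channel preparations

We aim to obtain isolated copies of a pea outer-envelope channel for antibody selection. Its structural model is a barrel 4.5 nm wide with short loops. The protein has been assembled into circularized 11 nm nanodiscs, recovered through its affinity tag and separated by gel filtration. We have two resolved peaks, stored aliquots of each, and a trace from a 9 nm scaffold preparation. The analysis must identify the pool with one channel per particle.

Multiple peaks can arise because assembly traps different numbers of channels inside belts of identical length. A lone channel sits in a broad lipid patch. A second replaces lipid and can make the particle more compact, delaying its elution.

We will first compare widths. Subtracting 2 nm from the disc diameter leaves a 9 nm bilayer, which two barrels would span completely, favoring an oval shape.

We will then estimate lipid content as N = 2(A − nP)/a, with enclosed area A = 64 nm², copy number n, pore-inclusive footprint P = 16 nm² and area per lipid a = 0.6 nm². One channel leaves about 160 lipids. Two leave about 105, and fewer after deformation.

The earlier peak is therefore our provisional single-channel pool. Alignment with the 9 nm trace will carry no weight, because pairs can co-elute with single channels in smaller belts.

Since this reversal has little precedent, the final assignment will rest on counting barrels in cryo-EM class averages of each pool. Calibrated densitometry will provide a cross-check, with n equal to twice the channel-to-scaffold molar ratio.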